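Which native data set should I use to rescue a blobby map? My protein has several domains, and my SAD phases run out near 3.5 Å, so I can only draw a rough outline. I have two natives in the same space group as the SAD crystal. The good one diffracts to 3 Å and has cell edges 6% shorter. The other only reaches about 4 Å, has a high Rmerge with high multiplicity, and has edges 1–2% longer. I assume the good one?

Use the 4 Å one first, provided its I/σ is sound, since multiplicity inflates Rmerge. Cross-crystal averaging assumes the same density inside the mask in both crystals. Your smaller cell may hold a bent molecule, which refining one operator cannot fix. Average with the close cell, starting near the identity operator. Afterwards, use each domain's averaged density as its own molecular-replacement probe in the 3 Å data. This advice comes from limited experience, so try both partners if in doubt and see which gives more continuous helices.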